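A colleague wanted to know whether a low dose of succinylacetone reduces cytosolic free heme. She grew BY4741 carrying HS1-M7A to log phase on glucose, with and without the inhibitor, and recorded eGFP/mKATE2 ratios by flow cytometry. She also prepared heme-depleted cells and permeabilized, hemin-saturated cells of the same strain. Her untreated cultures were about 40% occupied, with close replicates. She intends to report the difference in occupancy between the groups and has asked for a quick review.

Her approach is sound, and she should go ahead. M7A becomes a poor reporter of depletion in yeast with functional Hap1, such as W303 or a HAP1-repaired S288C strain. Free heme is normally so low in those cells that the sensor often starts nearly empty, and HS1 is the better candidate for seeing a decrease.

She used BY4741, an S288C derivative with the transposon-disrupted HAP1 allele. This is the background in which the customary M7A baseline applies, and her untreated value leaves plenty of room for a moderate fall. Switching to HS1 would make the assay less sensitive, because that sensor is at least 95% occupied or so in such cells.

She should convert each culture's ratio R with (R − R_empty)/(R_full − R_empty), taking the empty limit from her depleted cells and the full limit from her hemin-saturated cells. She can then compare the groups across biological replicates and give the difference in percentage points with its uncertainty. Reporting occupancy is the right choice, since a concentration would require assumptions about sensor affinity and heme oxidation state.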